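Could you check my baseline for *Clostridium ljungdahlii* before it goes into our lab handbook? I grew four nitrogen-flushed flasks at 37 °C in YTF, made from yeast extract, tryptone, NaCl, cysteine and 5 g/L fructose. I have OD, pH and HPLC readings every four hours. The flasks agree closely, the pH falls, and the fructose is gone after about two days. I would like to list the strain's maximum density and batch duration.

Repeat the run with iron first. Standard YTF supplies too little for this organism, so expect it to cost over a third of the biomass and roughly double the batch time. Iron-starved cells still finish their sugar, and they do so reproducibly.

1. Calculate fructose consumption between successive samples. A rate that climbs exponentially and then collapses indicates carbon exhaustion. A long, level stretch with fructose remaining suggests another limitation, which you should not assume is pH.
2. Split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate.
3. Include iron(II) chloride at equal molarity to exclude a sulfate effect. Also run a fructose-free flask, avoiding sugar carryover, to identify early growth on the complex ingredients.
4. Confirm that the supplemented rate rises until the fructose is gone. If it still flattens, test other nutrients individually, then pH and product inhibition.

Enter the density and duration from cultures without a plateau. Record the iron dose and ingredient lots too, because the dose rests on limited evidence and needs rechecking with new lots.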